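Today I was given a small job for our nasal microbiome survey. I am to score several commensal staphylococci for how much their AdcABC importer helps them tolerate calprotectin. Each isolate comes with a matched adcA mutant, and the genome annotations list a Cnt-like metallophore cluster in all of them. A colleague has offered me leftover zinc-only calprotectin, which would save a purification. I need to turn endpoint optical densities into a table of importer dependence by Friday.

A quick table made with that leftover protein could label isolates AdcA-dependent when they tolerate native calprotectin perfectly well without it. The variant creates a different metal environment, where freed manganese or iron may hinder the metallophore's zinc delivery. That is unproven in these commensals, and I would need both proteins side by side to check.

I will score with a wild-type dose series at fixed, low background metals. For each dose I will report 1 − R(mutant)/R(parent), where R is blank-corrected density with protein over density without. Any variant scores get their own column.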